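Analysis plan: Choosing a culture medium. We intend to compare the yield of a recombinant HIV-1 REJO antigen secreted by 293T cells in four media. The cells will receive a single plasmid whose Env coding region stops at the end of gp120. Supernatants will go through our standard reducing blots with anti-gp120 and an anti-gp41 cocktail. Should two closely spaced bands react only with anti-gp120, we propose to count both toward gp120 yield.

Both bands will be counted as gp120. A negative cocktail blot is an unsafe basis for that call when cells express full-length Env. In particular, REJO particles from 293T cells have an upper band that escapes a seven-antibody gp41 cocktail but stains faintly with 2F5, probably because it contains gp160. Our plasmid encodes no gp41, so these cultures cannot make gp160, and a 2F5 blot would have no precursor to find. The reason for any difference in mobility does not affect the assignment.

We will load equal volumes of supernatant from cultures seeded and harvested together. Each gel will include mock-transfected supernatant to identify background bands and a dilution series of purified gp120 for calibration. For each lane, we will subtract local background, measure the two bands together and read the amount from the linear part of the standard curve. Samples above that range will be diluted and rerun.

Yield will be expressed per milliliter of culture, and we will adopt the medium with the highest mean across independent transfections.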